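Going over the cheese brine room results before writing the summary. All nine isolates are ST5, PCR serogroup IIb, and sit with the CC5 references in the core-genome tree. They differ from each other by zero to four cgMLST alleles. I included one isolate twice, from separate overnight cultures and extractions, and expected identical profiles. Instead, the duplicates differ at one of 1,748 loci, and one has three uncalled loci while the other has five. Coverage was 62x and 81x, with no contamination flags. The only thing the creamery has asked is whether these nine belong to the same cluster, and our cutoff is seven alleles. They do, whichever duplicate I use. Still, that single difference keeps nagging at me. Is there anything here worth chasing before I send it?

No, there's nothing here worth chasing, and you can send the summary. All nine isolates are within four alleles of each other against a cutoff of seven, and the answer holds with either duplicate.

One difference in 1,748 loci is within what you can see between independently cultured and sequenced replicates. It is most likely an assembly or allele-calling artifact, though a real mutation picked up during subculture is also possible. Finding out which wouldn't change your conclusion. Three and five uncalled loci mean that both profiles are at least 99.7% complete, and your coverage is ample, so I wouldn't resequence.

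For the creamery, you could write: "All nine Listeria monocytogenes isolates from the brine room belong to a single cluster (ST5, CC5, PCR serogroup IIb). They differ by zero to four alleles in a 1,748-locus cgMLST comparison, within our seven-allele cutoff."

Count the duplicated isolate once, using the more complete profile, and keep the replicate result in your QC record.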